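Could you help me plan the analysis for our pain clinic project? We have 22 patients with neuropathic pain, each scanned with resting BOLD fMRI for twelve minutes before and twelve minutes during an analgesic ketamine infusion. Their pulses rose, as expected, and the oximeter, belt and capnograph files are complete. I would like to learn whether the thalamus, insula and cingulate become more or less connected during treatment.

Your answer may depend on the cleaning. Under ketamine, regressing out recordings or tissue signals can leave structured artefacts and give mainly increased connectivity, while removing noise identified by spatial independent component analysis (ICA) can give mainly decreases. Complete recordings are therefore not enough.

1. Decompose each run with ICA. Classify components with FIX, checking maps, time courses and spectra before and during infusion.

2. Fit four models, each with 24 motion terms: ICA noise plus physiology (your primary model), ICA noise, physiology, and white matter plus cerebrospinal fluid. Physiology means cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2. High-pass data and regressors alike at 0.01 Hz.

3. Scramble the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its source. Append them to the tissue model. If this reproduces the ICA findings, the sheer number of regressors may be responsible.

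4. Test atanh(r_infusion) − atanh(r_before) across patients, controlling the false discovery rate. Tabulate increases, decreases and overlap, and cross-check with network dual regression.

Favour the ICA result, but publish all four and flag disagreements, because ICA may discard real signal too.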